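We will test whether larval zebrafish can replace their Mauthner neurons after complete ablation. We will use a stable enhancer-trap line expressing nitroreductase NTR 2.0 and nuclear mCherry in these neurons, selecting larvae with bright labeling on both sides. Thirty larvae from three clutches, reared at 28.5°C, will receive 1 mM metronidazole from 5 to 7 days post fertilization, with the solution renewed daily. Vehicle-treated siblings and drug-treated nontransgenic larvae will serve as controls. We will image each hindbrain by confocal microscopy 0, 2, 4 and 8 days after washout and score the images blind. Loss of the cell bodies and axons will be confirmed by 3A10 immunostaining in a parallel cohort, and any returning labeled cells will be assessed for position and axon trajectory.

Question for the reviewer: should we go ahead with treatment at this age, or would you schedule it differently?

Mauthner neurons are born around gastrulation and are working parts of the escape circuit well before day 5. There is therefore little risk that normal late development will be mistaken for replacement. Treating a few days earlier would still miss their normal birth window, while treating later would push the imaging into thicker, more pigmented fish.

The present schedule ends at day 15, when a deep nucleus may be harder to see and the enhancer may be less active. Either could make a cell seem absent, but the vehicle siblings will show whether labeling remains visible at each age. Bright mCherry could also outlast useful nitroreductase expression, leaving labeled cells that resist the drug. The parallel 3A10 cohort addresses this, and two days in 1 mM metronidazole is a reasonable exposure for NTR 2.0. General toxicity is covered by the treated nontransgenic larvae. None of these concerns calls for a different age.

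The remaining difficulty is that a red nucleus reports enhancer activity, which need not track the presence of a Mauthner neuron. An injured cell could dim and then recover, appearing to have been replaced, and it would have exactly the right position and axon. Consistently complete loss in the stained cohort would make that unlikely, although a rare return would still deserve caution. Fluorescent debris inside a phagocyte could also resemble a nucleus. In the other direction, a true replacement might never switch on the trapped enhancer, and the vehicle siblings cannot reveal that because their cells were specified in the embryo. Nuclear mCherry also cannot be expected to show the axon trajectory you intend to score.

Eight days should allow a new neuron to appear and begin extending an axon, though perhaps not to reach Mauthner size. A negative result would thus mean that no replacement was detected within that interval.

I recommend going ahead with treatment from 5 to 7 days, and I am fairly confident that rescheduling would gain little. My one request is to fix the imaged larvae after the last session and stain them with 3A10 alongside their vehicle siblings, whether or not red cells have returned. That will let you look for a cell body in rhombomere 4 with a crossing, descending axon independently of the transgene.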